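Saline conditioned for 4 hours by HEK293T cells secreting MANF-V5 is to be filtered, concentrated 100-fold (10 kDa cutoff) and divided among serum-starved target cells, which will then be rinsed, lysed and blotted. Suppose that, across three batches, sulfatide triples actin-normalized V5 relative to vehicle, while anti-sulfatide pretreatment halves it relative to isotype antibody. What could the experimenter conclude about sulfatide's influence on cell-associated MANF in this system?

Concentrating a secreted protein and measuring it in rinsed cells works best for a soluble, stable protein that is retained by the membrane and distinguishable from the target cells' own. MANF fits well. It is a soluble protein of roughly 18 to 20 kDa, above the cutoff, and V5 identifies the supplied material. Losses during preparation affect all arms equally because each batch is divided afterward.

Unlike a purified ligand, however, this preparation contains other producer-cell substances concentrated up to 100-fold, some of which could alter endocytosis. Their presence alone cannot explain the differences, since vehicle and isotype arms receive the same mixture. They would have to interact with sulfatide treatment, in which case sulfatide would still be influencing MANF association, although indirectly. That possibility limits claims about mechanism but leaves the comparison intact.

The rinse also assumes that unbound material stays in solution. Sulfatide is an amphiphile that forms aggregates, which could carry MANF onto cells or plastic. Deposition on plastic would have to supply about two-thirds of the signal to explain the whole increase, and it would not explain why antibody pretreatment halves the signal relative to isotype. Opposite effects from two different interventions make this an unlikely overall explanation. MANF held at the cell surface, meanwhile, properly counts as cell-associated.

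The experimenter can conclude that sulfatide promotes the association of MANF-V5 with these target cells under these conditions: adding it raises the amount about threefold, and the antibody result supports a contribution from accessible sulfatide. The blot combines surface-bound and internalized protein, so it does not by itself establish increased endocytosis, direct binding or a role for sulfatide as the sole receptor.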